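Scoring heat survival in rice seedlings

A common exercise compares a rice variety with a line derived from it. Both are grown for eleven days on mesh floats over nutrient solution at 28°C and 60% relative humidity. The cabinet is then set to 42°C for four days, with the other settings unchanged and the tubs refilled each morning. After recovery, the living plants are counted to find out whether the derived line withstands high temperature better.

This treatment dries the plants as well as heating them. The air's vapor pressure deficit, in kPa, is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C. Here it climbs from 1.5 to 3.3 kPa. When transpiration outruns uptake, shoots can die of dehydration above a full tub. Expect more survivors in humid air, even though it suppresses evaporative cooling.

Therefore, heat both genotypes at 60% humidity and near saturation. Pilot three and four days to avoid universal death or survival. Then run three independent experiments with about 50 seedlings per group, scoring after ten days of recovery.

Compare the survival gap between genotypes at each humidity. Shrinkage in saturated air implicates water retention, while a persisting gap suggests additional protection. Support this reading by following leaf water content for at least 36 hours and logging leaf and solution temperatures.

The evidence covers little genetic variety, so measure the effect locally. Its direction may differ for brief shocks, field crops, or flowering plants.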